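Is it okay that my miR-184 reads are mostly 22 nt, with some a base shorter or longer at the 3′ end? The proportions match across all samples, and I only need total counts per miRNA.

Yes, that's normal. A main 22 nt form with variants a base shorter or longer at the 3′ end is what you expect from slightly variable processing, trimming and tailing. These isomiRs share the same seed, and the matching proportions give you no reason to suspect a sample-specific problem.

Sum them into one miR-184 count per sample. Just check that your counting doesn't require an exact match to the annotated mature sequence, which would drop the variants. Allowing two or three bases of leeway at the 3′ end is plenty. Use the same rule for every miRNA, and if you're testing differential expression, give DESeq2 or edgeR the raw summed counts.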